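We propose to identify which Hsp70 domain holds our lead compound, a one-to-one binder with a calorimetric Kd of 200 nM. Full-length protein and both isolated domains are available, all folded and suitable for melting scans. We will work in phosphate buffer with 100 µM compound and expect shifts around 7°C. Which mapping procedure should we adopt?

Adding a compound in excess invites the question of whether the treatment in general earns credit meant for one specific action. Plant cuttings, for instance, can double their chromosomes when shaken in solvent without the doubling drug, possibly from stress. In Hsp70 melts, even detergent can give a domain-dependent shift of 1–2°C, although reports are mixed and anyone relying on so small a shift should check it locally.

That confusion requires a signal small enough for weak association to explain, with specific binding still unproven. Your calorimetry already establishes tight, stoichiometric binding, and the expected shift suits such a ligand.

Use the ordinary comparison. Melt each construct at about 7.5 µM, in replicate, with compound or matched vehicle. Subtract the vehicle value, and assign the site to the domain that retains the large shift.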